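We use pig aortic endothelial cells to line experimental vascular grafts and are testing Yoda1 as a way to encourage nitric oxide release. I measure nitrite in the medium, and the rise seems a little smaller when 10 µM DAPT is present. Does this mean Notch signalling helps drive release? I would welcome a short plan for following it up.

It is too early to tell. Nitric oxide production responds to calcium, and 10 µM DAPT can blunt Yoda1-driven calcium entry by roughly three tenths. That alone might explain your result without Notch or γ-secretase.

The limited evidence comes from human endothelium, so run fura-2 on your pig cells with identical dosing and timing. Calculate the loss as 1 − (response area with inhibitor / response area with vehicle). Also try the ADAM10 blocker GI254023X at 5 µM. Pursue Notch if it suppresses Notch1 cleavage and spares calcium, as expected, and also lowers nitrite.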